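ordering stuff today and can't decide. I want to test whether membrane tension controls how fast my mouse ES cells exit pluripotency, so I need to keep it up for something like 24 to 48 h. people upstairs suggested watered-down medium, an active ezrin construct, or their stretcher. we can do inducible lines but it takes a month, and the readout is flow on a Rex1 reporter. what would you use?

I'd use inducible active ezrin (T567D). It's worth the month because it's the only one of the three likely to hold tension up for 48 hours. Cells adapt to diluted medium within minutes to tens of minutes, and they remodel under stretch, which also triggers adhesion signalling.

- Order fluorescently tagged ezrin T567D in a doxycycline-inducible piggyBac vector, plus transposase and a fluorophore-only control. Choose a colour distinct from your Rex1 reporter.
- Titrate doxycycline from 0.1 to 1 µg/ml, starting about 24 hours before withdrawing 2i/LIF.
- Run flow at 0, 24, 36 and 48 hours, including uninduced cells and matching plating density. Gating by ezrin brightness gives you a dose response for free.
- Confirm higher tension by tether pulling if you can, and check exit by replating in 2i/LIF and counting colonies.

Ezrin raises apparent tension by tying the membrane to the cortex, but it also signals. I'd therefore add the synthetic iMC linker, which increases attachment without ezrin's signalling domains. De Belly and colleagues and Bergert and colleagues used these approaches in mouse ES cells (both Cell Stem Cell, 2021), so read those before ordering.

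While the line is being made, transfect transiently and gate on positive cells for a first look within a week. The stretcher is the better choice only if you become interested in external strain itself.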